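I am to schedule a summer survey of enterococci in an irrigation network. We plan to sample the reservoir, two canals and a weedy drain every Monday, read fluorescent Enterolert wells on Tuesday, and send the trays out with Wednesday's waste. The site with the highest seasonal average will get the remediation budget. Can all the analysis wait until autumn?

What bothers me is that a single signal will name the organism across quite different communities. Identifying traits are often shared with populations that a test's developers never met, and those get filed under the target's name. Immunologists run into this with CD14, a protein used to recognise monocytes: in liver, some T cells carry it too, and are wrongly excluded along with them.

My marker is an enzyme activity. If something else in the drain has it, that site will read high all summer and could win the money undeservedly. By autumn, the wells that could have told me will be gone.

I don't know that this happens in our network. I do know that with Legiolert, the related Legionella test, other bacteria can saturate one point's trays again and again while another point gives true positives. Checking only the reservoir would therefore settle little.

The statistics can wait, but identification goes on Tuesdays. I'll draw ten positive wells at random from every tray, covering both sizes, or all if there are fewer, for Enterococcus-specific PCR. Disposal waits for the results. If any fail, I'll test the rest and recalculate from confirmed wells before entering a concentration.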